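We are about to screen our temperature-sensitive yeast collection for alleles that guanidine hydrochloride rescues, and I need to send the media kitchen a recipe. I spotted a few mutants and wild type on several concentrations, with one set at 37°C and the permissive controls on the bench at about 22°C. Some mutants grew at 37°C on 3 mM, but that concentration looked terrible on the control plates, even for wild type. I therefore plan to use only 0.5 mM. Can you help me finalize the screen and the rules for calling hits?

A screen run only at 0.5 mM could label rescuable alleles as unresponsive. Guanidine toxicity depends strongly on temperature: 3 mM can stop wild-type colony formation near 22°C, yet it is nearly harmless at 30°C and usable at 37°C. Your bench plates therefore give you no reason to remove it from the warm screen.

1. Keep 3 mM for the 37°C plates, with matching drug-free plates and wild type on both.

2. Move the permissive controls into an incubator. Use 30°C for mutants that tolerate it and the warmest suitable setting for the others.

3. Before ordering in bulk, spot wild type and representative mutants on 0, 0.5, 1, 2 and 3 mM at each intended temperature. Use the screen's dilutions, because streaks understate inhibition. Grow wild type on the same batch at 30°C to check the plates. You need this pilot because the effect is known only from qualitative assays on a few strains, with no established temperature cutoff.

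4. Note colony sizes on fixed days, then leave the plates longer to reveal delayed growth. Calculate relative plating efficiency by dividing dilution-corrected counts with drug by those without. For permissive comparisons, use the highest dose that consistently gives separate colonies.

5. Call a hit when a mutant reproducibly grows better at 37°C with guanidine than without it. Poor growth on a cool drug plate does not cancel that hit. To assess sensitivity separately, compare its treated-to-untreated growth ratio with wild type's at the same permissive temperature, lowering the dose if wild type barely grows.

6. Assign neither rescue nor sensitivity to Hsp104 unless deleting the gene reproduces it without guanidine. If your follow-up relies on a reduced dose to inhibit Hsp104, passage a prion reporter through single colonies on it, then score curing off the drug against untreated cells. If no tolerated dose works, use dominant-negative Hsp104.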